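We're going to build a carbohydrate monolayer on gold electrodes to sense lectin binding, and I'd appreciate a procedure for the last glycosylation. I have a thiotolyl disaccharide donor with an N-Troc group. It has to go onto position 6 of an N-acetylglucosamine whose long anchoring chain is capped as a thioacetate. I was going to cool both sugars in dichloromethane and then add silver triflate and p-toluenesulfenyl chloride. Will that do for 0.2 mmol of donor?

Keep those reagents, but leave the acceptor out at the start. Your donor and this thioester-bearing acceptor give little glycoside if they share the flask when the promoter arrives, and NIS/TfOH does no better that way. Adding the acceptor to donor that is already activated brings the yield to around 70%.

Begin with the donor, dry dichloromethane (2 mL) and freshly activated 4 Å sieves (100 mg), stirred for 30 minutes at room temperature. At −78 °C, send silver triflate (0.6 mmol, in 0.5 mL of 1:1 ether/dichloromethane) straight into the solution. Wait five minutes, then syringe in one equivalent of the sulfenyl chloride (0.2 mmol), whose color should clear almost at once.

Now watch the TLC. The donor normally vanishes within ten minutes, and it must be gone before you continue. Add the acceptor (0.18 mmol in 0.5 mL of dichloromethane) slowly along the glass, and let the bath climb to −20 °C over an hour. With the acceptor consumed, add diisopropylethylamine (100 µL), filter over Celite, and isolate the trisaccharide for deprotection.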